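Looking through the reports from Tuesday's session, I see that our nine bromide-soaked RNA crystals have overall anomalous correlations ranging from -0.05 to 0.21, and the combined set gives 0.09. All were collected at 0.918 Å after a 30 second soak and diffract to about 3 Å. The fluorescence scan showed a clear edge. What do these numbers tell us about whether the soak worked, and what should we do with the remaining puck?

Those numbers don't show that the soak worked, though they can't exclude a few weak sites. Overall correlations are dominated by noisy outer shells, and 0.21 could be just the top of the scatter. Your wavelength was fine, but the edge only proves that bromide was in the loop. My bet is poor binding, since RNA's negative charge repels halides.

Before using more beamtime, look at the anomalous correlation by shell. Values above about 0.3 out to 5 Å would justify a search, while zero at low resolution means nothing usable in that merge. Check for consistent indexing, cluster the crystals by isomorphism, and merge all that are compatible, even those with correlations near zero. Scaling errors can hide a very weak signal, so also try phenix.scale_and_merge, which scales locally and weights data sets to preserve anomalous differences. It may not help with bromide, so compare the two merges by shell. If anomalous differences correlate between crystals, the signal is probably real, so try SHELXD with cutoffs from 4 to 5.5 Å. With any molecular replacement phases, an anomalous difference map is the most sensitive test.

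If there is signal, collect the remaining puck at the measured peak, with several low-dose 360° sweeps each, and merge. Otherwise, assuming it had the same soak, use it for your best effectively native data set and keep it frozen until then.

For phasing, I'd soak fresh crystals in 1 to 10 mM iridium hexammine for an hour to overnight, with reduced magnesium if tolerated, and collect near 1.105 Å. Cobalt hexammine near 1.60 Å is cheaper, and 5-bromouridine is a good option for synthetic RNA.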